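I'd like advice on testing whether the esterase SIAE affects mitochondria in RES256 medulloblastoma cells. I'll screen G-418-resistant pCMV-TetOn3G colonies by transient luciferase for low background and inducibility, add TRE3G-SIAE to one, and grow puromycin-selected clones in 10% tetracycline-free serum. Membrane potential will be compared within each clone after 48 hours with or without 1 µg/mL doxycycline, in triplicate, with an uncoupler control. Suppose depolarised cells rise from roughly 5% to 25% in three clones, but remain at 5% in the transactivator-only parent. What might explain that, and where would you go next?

I picture one of these cells spending weeks under selection with the SIAE construct already integrated. If the promoter leaks, it sees some enzyme throughout and might adapt. But TRE3G in tetracycline-free serum should be fairly quiet, and the uninduced clones sit at 5%, just like the parent. Leak would tend to shrink the contrast, and it evidently hasn't hidden a fivefold rise.

Then doxycycline arrives and can reach the cell's mitochondrial ribosomes. The parent experiences the same drug, active transactivator, harvesting and staining without depolarising, so I can set those aside as sufficient causes. Three responding clones also make an insertion accident unlikely.

Over the next two days, the cell sends SIAE through its secretory pathway and begins losing O-acetyl groups from sialic acids. That could convert protective 9-O-acetyl-GD3 into GD3, which can promote mitochondrial permeabilisation and apoptosis. The burden of making extra glycoprotein might also stress it, although that would have to be substantial to depolarise an additional fifth of the population.

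My reading is that SIAE induction really does cause depolarisation in a subset of cells, plausibly as part of GD3-driven apoptosis. Next I would induce a catalytically inactive SIAE at matched protein levels, expecting it to stay near 5%. I would also follow GD3, acetyl-GD3, membrane potential, caspase activation and viability over time, collecting floating cells too, to see which changes first. Protection by knocking down GD3 synthase, ST8SIA1, would then tie the effect to that ganglioside pathway.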